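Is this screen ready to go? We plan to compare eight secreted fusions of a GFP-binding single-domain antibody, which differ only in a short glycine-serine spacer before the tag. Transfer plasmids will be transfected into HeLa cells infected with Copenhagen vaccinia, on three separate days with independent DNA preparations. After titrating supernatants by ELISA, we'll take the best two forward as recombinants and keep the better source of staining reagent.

Uneven transfection is what most people would query, but separate days and DNA preparations will expose a lucky well.

You are also ranking from plasmids something that will be made from a genome. That misleads when the switch depresses some candidates' yields more than others'. Collagen-containing surfactant protein D fusions can do this, for unknown reasons, winning the screen and then losing as recombinants to a collagen-free design with a linker. For those, one builds a collagen-free virus beside the winner and compares their output.

Yours, though, are single-domain antibody fusions with no collagen scaffold. Experience with antibodies, though limited, supports this screen for shortlisting, which is all you ask of it. Run it as written, score the dilution that gives a fixed, unsaturated ELISA signal, and advance your top two.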